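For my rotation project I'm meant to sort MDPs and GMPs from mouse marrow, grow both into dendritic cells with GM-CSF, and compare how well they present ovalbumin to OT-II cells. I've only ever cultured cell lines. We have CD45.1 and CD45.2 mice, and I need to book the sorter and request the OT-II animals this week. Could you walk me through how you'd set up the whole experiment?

I'd grow CD45.2 progenitors on CD45.1 filler marrow, then re-sort their DCs for the assay. Stagger the cultures, because MDP-derived DCs peak by about day 7 and GMP-derived DCs only after two weeks. The exact peak may vary, so pilot it, counting donor DCs on days 7, 14, 17 and 21.

- Provisionally book three sorter hours on days 0 (GMPs), 11 (MDPs) and 18 (DCs). Request two OT-II mice per run for day 18, aiming for three runs.
- For each progenitor sort, pool marrow from three mice, lineage-deplete and gate live Lin- Sca-1- c-Kit+ CD34+ cells. Take GMPs as CD16/32-high FLT3- CD115-low and MDPs as CD16/32-low FLT3+ CD115+. Skip Fc block, which masks CD16/32.
- Seed 1,000 progenitors with 50,000 fillers per 48-well, in RPMI with 10% FBS, 50 µM 2-mercaptoethanol and 20 ng/mL GM-CSF. Half-feed gently every three to four days, keeping the floating cells.
- On day 18, collect loose cells and sort CD45.2+ CD45.1- CD11c+ MHC II-high cells.
- Culture 5,000 DCs with 50,000 purified, CellTrace-labelled OT-II CD4 cells in round-bottom wells with 10 to 300 µg/mL low-endotoxin ovalbumin. Read division at 72 hours.

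Include no-antigen wells and OVA 323-339 peptide, which bypasses processing. Differences could reflect culture age as well as origin, so add day 0 MDPs as an age-matched arm if yields allow. If GMP-derived DCs remain scarce, compare total CD11c+ cells from both arms and report their composition.

Practise on whole marrow first, and have someone experienced join your first sort.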